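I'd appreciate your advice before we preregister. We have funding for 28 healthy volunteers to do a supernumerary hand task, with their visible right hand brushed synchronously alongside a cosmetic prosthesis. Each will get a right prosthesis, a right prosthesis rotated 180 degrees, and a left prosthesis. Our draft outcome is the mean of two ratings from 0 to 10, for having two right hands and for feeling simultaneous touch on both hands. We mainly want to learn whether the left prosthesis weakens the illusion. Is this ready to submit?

Change the outcome first. Your mean will detect the illusion against the rotated prosthesis, but it can miss the effect of the left one. A wrong-sided hand lowers ownership while simultaneous-touch ratings stay high, so combining them waters down the contrast you care about most.

Add "The prosthesis felt like my hand," so that your conclusion does not depend on the words "two right hands." Average this with your existing ownership item, and keep touch separate. Position the left prosthesis next to the brushed hand, because it can feel owned if it lies where the hidden left hand seems to be.

Your sample is adequate for the ownership comparison, since a rough planning effect of dz = 0.6 calls for about 25 people at 80% power. If you also want to claim a dissociation, subtract each volunteer's right-minus-left touch difference from their corresponding ownership difference, and test that against zero.

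Register touch as secondary, make the paired ownership comparison between the unrotated right and left prostheses your primary test, and then submit.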